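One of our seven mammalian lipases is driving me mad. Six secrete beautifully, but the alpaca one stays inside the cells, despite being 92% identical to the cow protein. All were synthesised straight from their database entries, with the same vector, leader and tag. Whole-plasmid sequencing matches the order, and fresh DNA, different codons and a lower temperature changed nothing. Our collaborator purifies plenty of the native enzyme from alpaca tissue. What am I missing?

My best bet is that the alpaca database entry is wrong, and you've faithfully synthesised a protein the animal doesn't make. Plasmid sequencing only shows that you received what you ordered. Many alpaca entries are predictions from genome assemblies, and one miscalled residue, small in-frame insertion or wrong splice boundary can cause misfolding and ER retention while leaving 92% identity. That would explain why the native enzyme is plentiful and why codons and temperature made no difference.

Start by checking whether the entry has independent transcript support, since matching records may all derive from one assembly. Then align it with your six working lipases and those from camel, llama and vicuña. Look for an insertion, a gap, a short divergent stretch or a change at an otherwise invariant position, especially a new proline or a lost cysteine or glycosylation site. A difference absent even from the other camelids is your prime suspect.

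I'd work through the possibilities in this order:

- The entry contains an error or a rare defective allele. Check it against public alpaca RNA-seq reads, or ask your collaborator for tissue and sequence the cDNA using primers in the untranslated regions. Peptide mapping of their purified enzyme is another route. Then correct the construct or clone the cDNA directly, and express it beside the original to see whether secretion is restored.
- The mature protein boundary is wrong. A misannotated start or signal peptide could leave extra hydrophobic sequence after your leader, or remove essential residues. Compare the junction with the cow construct and, ideally, the native enzyme's N terminus, and rebuild it to match.
- The sequence is right, but the protein needs help that your cells don't supply. This is less likely when six relatives secrete well. If it belongs to the lipoprotein lipase group, try coexpressing LMF1. Otherwise, try moving the tag or changing the cell line.

If the cDNA matches and nothing stands out, make a few cow and alpaca chimeras to locate the responsible region, blotting cells and medium side by side. I'd hold off on further expression optimisation until you've seen the real sequence.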